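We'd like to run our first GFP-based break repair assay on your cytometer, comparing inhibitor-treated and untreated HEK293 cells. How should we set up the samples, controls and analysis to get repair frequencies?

I'd use an integrated reporter, such as DR-GFP for homologous recombination.

1. Seed triplicate 12-well cultures for 70% confluence at transfection.
2. Transfect 0.8 µg I-SceI plasmid plus 0.2 µg mCherry per well. Add inhibitor or matched vehicle four hours later.
3. Include empty vector for each treatment, untransfected and single-colour controls, and ideally siRAD51. Test the inhibitor on constitutive GFP to catch expression effects.
4. At 48 to 72 hours, trypsinise, resuspend in PBS with 2% serum and DAPI, and filter.
5. Gate live singlets and collect 30,000 mCherry-positive cells, keeping settings fixed.
6. Calculate their GFP-positive percentage, subtract the empty-vector background, and compare with vehicle across three independent experiments.

Expect a few percent green. Check cell cycle profiles too, because G1 arrest alone lowers recombination.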